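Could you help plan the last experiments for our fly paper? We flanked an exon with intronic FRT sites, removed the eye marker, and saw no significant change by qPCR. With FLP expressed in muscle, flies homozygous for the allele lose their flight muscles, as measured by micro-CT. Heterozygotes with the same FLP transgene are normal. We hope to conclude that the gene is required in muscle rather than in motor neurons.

Scan homozygotes that carry no FLP, and stain their muscles for the protein. FRT insertions, like loxP insertions, can nearly silence a gene before any recombination, even from an intron with the marker removed and qPCR apparently unchanged. Your affected flies have two such copies in their neurons as well, so the present comparison cannot distinguish the tissues.

1. Raise wild types, FLP-free homozygotes and both FLP groups together, and scan them at the same age.
2. Detect RNA and protein on adjacent sections before the muscle is lost, using an antibody checked against paralogs. RNA without protein in FLP-free homozygotes implicates the allele.
3. Intercross unbalanced, FLP-free heterozygotes, expecting one quarter homozygotes. Genotype embryos if adults are scarce, and inspect survivors for other known null defects.

Normal protein and muscle without FLP would support a requirement in the recombined cells, which you should identify with a reporter. With partial damage, attribute only the increase to excision. With equal damage, report a constitutive hypomorph and test location by muscle-specific rescue or a redesigned allele.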